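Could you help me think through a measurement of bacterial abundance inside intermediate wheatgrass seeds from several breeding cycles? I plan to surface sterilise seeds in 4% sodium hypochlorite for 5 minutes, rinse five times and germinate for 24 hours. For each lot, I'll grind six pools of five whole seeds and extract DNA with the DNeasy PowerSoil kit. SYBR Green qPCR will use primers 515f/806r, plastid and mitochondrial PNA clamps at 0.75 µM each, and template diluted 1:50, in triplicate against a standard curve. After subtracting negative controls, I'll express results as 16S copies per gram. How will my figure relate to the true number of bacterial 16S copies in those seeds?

I first ask what grinding whole seeds releases. Mostly it is plant DNA, including abundant plastid and mitochondrial rRNA genes that 515f/806r amplify. The clamps suppress these templates, but incompletely, and SYBR Green reports every product alike. Seed bacteria are usually sparse. As a rough illustration, if organelle copies outnumber bacterial copies a thousandfold, even 99% suppression leaves ten times more host signal than bacterial signal. Reagent blanks contain no plant DNA, so subtracting them cannot correct this, and dilution leaves the proportion unchanged.

Germination also does more than soften the seed. It starts organelle DNA replication and lets bacteria multiply, so differences in vigour between lots could resemble differences in colonisation.

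Working the other way, bleach may reach some internal bacteria through cracks, and extraction will miss tough cells. I would expect roughly severalfold losses, probably too little to offset the host signal.

Your figure will therefore most likely overestimate bacterial copies, possibly by an order of magnitude or more, and by different amounts between lots. I would sequence the products from the same clamped reactions and scale each total by its bacterial read fraction as an approximate correction. I would check this with an organelle-discriminating assay, such as a validated 799F-based one, and measure recovery with spiked cells.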